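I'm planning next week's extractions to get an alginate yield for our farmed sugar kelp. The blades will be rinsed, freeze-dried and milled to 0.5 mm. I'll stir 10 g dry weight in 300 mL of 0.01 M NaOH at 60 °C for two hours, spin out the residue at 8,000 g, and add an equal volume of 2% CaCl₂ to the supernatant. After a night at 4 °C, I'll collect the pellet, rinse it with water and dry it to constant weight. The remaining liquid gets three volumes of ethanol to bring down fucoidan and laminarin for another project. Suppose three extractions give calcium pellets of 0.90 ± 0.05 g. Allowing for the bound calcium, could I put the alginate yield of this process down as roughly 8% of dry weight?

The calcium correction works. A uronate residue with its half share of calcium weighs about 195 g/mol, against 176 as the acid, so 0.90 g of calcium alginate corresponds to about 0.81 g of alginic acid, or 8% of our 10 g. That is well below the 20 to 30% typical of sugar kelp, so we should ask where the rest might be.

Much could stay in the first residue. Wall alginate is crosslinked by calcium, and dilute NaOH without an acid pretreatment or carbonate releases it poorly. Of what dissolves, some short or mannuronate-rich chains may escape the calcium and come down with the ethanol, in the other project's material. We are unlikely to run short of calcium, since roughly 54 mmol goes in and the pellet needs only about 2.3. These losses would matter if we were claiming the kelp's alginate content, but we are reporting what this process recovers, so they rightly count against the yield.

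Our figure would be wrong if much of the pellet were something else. Would anything we plan to observe tell us if it were? Constant weight shows that drying has finished, rinsing removes soluble salt, and agreement among replicates shows repeatability. A pellet containing a fifth alginate could pass all those checks as easily as a pure one. Even our modest total is no reassurance, since being below the kelp's alginate content does not identify what we collected.

Nothing in the plan says that the impurity will be large, and we could not have worked that out. Limited experimental evidence suggests that calcium brings down fucoidan as well, and that the pellet from very dilute alkali can be mostly material other than alginate. Our figure could thus be several times too high, although only an assay will say so for our kelp.

We should therefore record 0.90 g as calcium-precipitated solids and leave the alginate yield open. Let us hydrolyse some of each of the three pellets and measure mannuronic acid, guluronic acid and fucose by chromatography. A known alginate should go through the same hydrolysis, so that destroyed uronic acids are not mistaken for impurity. We can then report the measured mass of alginate in each pellet as a percentage of our 10 g.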